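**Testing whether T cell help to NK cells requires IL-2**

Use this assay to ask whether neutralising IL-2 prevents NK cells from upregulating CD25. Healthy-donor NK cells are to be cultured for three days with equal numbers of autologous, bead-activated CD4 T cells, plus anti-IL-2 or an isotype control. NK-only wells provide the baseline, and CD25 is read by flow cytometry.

1. **Check the purity of the NK isolate.** Any T cells left in it will carry the same label as the NK cells.
2. **Before mixing, stain all NK cells with 5 µM CFSE for 10 minutes at room temperature, then wash.** This keeps them clearly distinguishable from T cells at harvest.
3. **After culture, pipette clumps apart and stain for viability, CD56, CD3, CD4 and CD25.** An attached T cell would contribute its own CD25.
4. **Gate on live, CFSE-positive singlets, and do not remove CD3-positive or CD4-dim events.** This is the essential step. Co-culture makes approximately 5–40% of NK cells CD3-positive and many weakly CD4-positive, so a CD3−CD4− gate cuts real NK cells out of the mixed wells. We use the dye to keep those cells, without having shown how much their loss would shift CD25 or in which direction.
5. **Set aside events with CD4 as bright as on T cells.** These are suspected conjugates or contaminants.
6. **Report CD25 from the dye gate in every arm.** Use it for the baseline too, so that you compare whole populations.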